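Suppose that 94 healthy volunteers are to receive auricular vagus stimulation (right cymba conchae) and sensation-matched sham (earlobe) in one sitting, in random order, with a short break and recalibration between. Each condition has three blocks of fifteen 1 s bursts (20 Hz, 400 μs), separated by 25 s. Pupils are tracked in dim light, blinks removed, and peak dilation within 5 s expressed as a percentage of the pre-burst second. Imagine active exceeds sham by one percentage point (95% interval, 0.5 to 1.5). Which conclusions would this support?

The result supports the conclusion that brief cymba conchae stimulation causes a modestly larger pupil dilation than equally noticeable earlobe stimulation in healthy people, by about 0.5 to 1.5 percent of baseline pupil size.

Each volunteer serves as their own control, the interval excludes zero, and matching sensation makes a simple difference in felt intensity an unlikely explanation. Testing both conditions in one sitting raises the possibility of carryover, but the response to a 1 s burst fades within seconds, well inside the 25 s gap. Each trial also has its own baseline, and random order spreads fatigue and habituation across both conditions. Any lingering effect of active stimulation is therefore unlikely to have created the difference. Taking a peak inflates the raw dilation somewhat, but that applies to both conditions and largely cancels in the comparison.

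The finding is consistent with vagal input engaging the locus coeruleus and its noradrenergic arousal system. Pupil size is an indirect marker of that pathway, so the firm conclusion is a short-lived, site-dependent increase in dilation.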